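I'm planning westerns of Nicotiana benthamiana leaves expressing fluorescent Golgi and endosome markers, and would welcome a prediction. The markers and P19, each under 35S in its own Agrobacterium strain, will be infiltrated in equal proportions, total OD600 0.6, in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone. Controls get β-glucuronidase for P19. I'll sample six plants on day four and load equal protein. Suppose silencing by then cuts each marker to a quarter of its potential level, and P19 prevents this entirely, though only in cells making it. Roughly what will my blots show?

Because P19 arrives in its own strain, the main question is how many marker-expressing cells also receive it. If that fraction is f, the protected cells give four units of marker and the rest give one, so the gain over your control is 1 + 3f. Three strains at a total OD600 of 0.6 puts each at 0.2. In N. benthamiana, that is enough for most cells in the infiltrated patch to take up T-DNA from several strains. Overlap would have to fall to a third to reduce the gain to twofold, whereas a rough expectation of 80 to 95% gives 3.4 to 3.9-fold.

The other ingredients have little opportunity to separate the two treatments. MES, magnesium chloride and acetosyringone are mild at these concentrations and matched, as are the wounding and defence responses caused by infiltration. The β-glucuronidase strain keeps the bacterial load and 35S dosage equal, and its product neither suppresses silencing nor should affect your markers.

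P19 itself also binds the plant's own small RNAs and can stress the leaf, which could reduce Rubisco and change what equal protein loading represents. At day four in green, non-necrotic tissue, that shift should be small beside a fourfold effect. Extraction could also leave membrane-associated markers in the pellet, or boiling could aggregate them, but similar proportional losses in both treatments would weaken the bands without changing their ratio. A detergent-containing buffer and moderate heating will help recovery.

Expect both markers at their usual sizes in both treatments, with each band roughly three to four times stronger with P19, probably nearer four. The β-glucuronidase lanes should show about 25 to 30% of the corresponding P19 signal.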